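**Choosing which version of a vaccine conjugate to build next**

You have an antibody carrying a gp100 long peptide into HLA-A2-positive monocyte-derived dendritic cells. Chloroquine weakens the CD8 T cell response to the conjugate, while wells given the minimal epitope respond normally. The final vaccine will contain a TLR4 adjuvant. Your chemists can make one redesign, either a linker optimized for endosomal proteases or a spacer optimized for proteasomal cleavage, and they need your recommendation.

**Diagnosis.** These data cannot yet justify the endosomal linker. Three hours in 25 µM chloroquine can lower surface HLA-A2 on these cells without affecting the minimal-epitope control. Plentiful peptide probably saturates T cells despite the loss, whereas scarce processed peptide cannot. Your adjuvant may also change which proteases matter.

**Remedy.**

1. Measure surface HLA-A2 first, after each inhibitor, at the assay's dose, duration and activation state. For each donor, calculate (drug fluorescence − background) / (vehicle fluorescence − background).
2. Dilute the minimal epitope until it stimulates as strongly as the conjugate, then retest drug against vehicle. This supplements the stain.
3. If HLA-A2 drops or remains unmeasured, tell the chemists that the response is drug-sensitive, with processing and MHC-I availability unresolved. Additional donors cannot settle this, and bafilomycin requires identical checks.
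4. Apply 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor for 30 minutes before and throughout a three-hour pulse. Interpret only treatments that preserve HLA-A2 and viability.
5. Run everything with and without a TLR4 agonist, such as 100 ng/ml LPS, added with the conjugate. Proteasome dependence may appear only with stimulation. Avoid overnight pretreatment, which can deplete uptake receptors such as DC-SIGN.
6. Wash and promptly measure CD107a/b after 45 minutes of coculture, before reversible inhibition fades. Collect overnight interferon-γ too, since the short assay can miss adjuvant enhancement.

**Decision.** Design for the route found with adjuvant present. Sensitivity to both proteasome inhibitors, confirmed by TAP blockade or a cytosolic export assay, favors trying the spacer. Sensitivity to cathepsin S inhibition alone favors the linker. If both classes inhibit, neither design is excluded.

Evidence for the HLA-A2 loss is limited, and it could explain little or all of your chloroquine effect. The TLR4 shift also needs testing with your own conjugate.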